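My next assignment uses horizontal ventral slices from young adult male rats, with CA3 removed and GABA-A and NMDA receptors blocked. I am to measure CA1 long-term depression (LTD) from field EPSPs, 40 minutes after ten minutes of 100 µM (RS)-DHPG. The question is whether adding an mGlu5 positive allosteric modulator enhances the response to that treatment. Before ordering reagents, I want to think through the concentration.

Here 100 µM gives about half the possible LTD, which would be a problem if I were measuring capacity. But I am looking for an enhancement, so I need that spare room. A near-saturating concentration could hide the modulator's effect.

I'll keep 100 µM and interleave modulator and vehicle slices of matching origin and cut. For each, I'll plot EPSP slope against fibre volley amplitude before and 40 minutes after DHPG, then compare the percentage fall in gradient between the groups.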